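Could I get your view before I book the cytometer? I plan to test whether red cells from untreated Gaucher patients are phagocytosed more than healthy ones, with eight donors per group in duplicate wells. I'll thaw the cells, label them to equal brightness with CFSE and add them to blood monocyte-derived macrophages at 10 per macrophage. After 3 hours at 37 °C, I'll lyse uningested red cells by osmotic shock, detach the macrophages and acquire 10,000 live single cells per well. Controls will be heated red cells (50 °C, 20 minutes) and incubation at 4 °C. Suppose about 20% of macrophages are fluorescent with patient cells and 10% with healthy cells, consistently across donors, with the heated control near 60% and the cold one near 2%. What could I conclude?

Osmotic shock bursts exposed red cells whether they are floating or attached, while engulfed ones are protected inside the macrophage. Could some surface-bound cells or fluorescent ghosts remain and be counted? To explain your gap, they would have to mark an extra tenth of the macrophages despite lysis and detachment. Cold incubation allows binding but blocks engulfment, and it leaves only 2% positive, so that seems unlikely. The heated control shows that uptake works and has plenty of headroom.

You could conclude that thawed Gaucher red cells are phagocytosed more readily in this assay, with about twice as many macrophages ingesting them. Compare the groups using the eight donor means, and book the cytometer.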